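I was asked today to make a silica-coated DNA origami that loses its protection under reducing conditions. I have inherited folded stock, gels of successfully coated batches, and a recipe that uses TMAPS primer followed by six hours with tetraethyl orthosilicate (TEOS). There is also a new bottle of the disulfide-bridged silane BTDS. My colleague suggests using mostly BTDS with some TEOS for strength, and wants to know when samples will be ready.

Leaving out the TEOS comes first. I am tempted to think that a mostly BTDS feed makes a mostly cleavable shell, but even five parts to one can give a coating that glutathione won't dissolve. TEOS probably gets there first and builds a permanent framework.

That choice costs me speed, so I can't keep the six-hour schedule or the 15-fold dose. I'll work out moles of nucleobases as origami concentration × volume × bases per structure. With origami at 50 nM, I'll add six times that amount of TMAPS, then 125 times that amount of neat BTDS, and rotate for four days. I should promise about a week.

How will I know it worked? I'll give half the batch three hours in fresh 10 mM glutathione, wash both halves, and leave them in magnesium-free Tris-acetate-EDTA for at least three hours. My gel should show reduced and bare origami breaking up, while unreduced and TEOS-coated origami survive. If the unreduced half breaks, I need more BTDS and longer growth.

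Support for avoiding blends is limited and other groups' experience is mixed, so I'll test my colleague's version alongside.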